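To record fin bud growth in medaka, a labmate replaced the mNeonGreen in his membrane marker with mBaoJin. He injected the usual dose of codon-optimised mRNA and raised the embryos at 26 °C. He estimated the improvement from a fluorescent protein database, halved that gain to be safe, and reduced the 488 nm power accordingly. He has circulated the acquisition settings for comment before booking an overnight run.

Scaling power by database brightness, even with a safety margin, ignores how much protein becomes and stays fluorescent in the animal. In day-old zebrafish with comparable constructs, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold merely ties. Their strength is slow bleaching. Medaka may differ, so he should co-inject mBaoJin and mNeonGreen separately with equally tagged mScarlet3 and image at his working stage and temperature, using identical settings. The candidate's mean background-subtracted green/red ratio divided by mNeonGreen's gives B. Below saturation, he needs his old power divided by B.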